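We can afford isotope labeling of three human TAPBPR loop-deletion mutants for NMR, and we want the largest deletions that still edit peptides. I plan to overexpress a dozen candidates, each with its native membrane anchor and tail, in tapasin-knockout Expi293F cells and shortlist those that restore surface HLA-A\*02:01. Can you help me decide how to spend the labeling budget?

A quick shortlist could spend your budget on proteins that cannot edit. Even TN6, which disrupts binding to folded MHC-I, leaves overexpressed intracellular TAPBPR able to rescue these cells.

Move each candidate's luminal domain onto the HLA-G transmembrane domain, a format in which wild type rescues and TN6 fails. Run those two controls and empty vector, stain at 24 hours, and calculate (mutant − vector)/(wild type − vector), checking total and surface TAPBPR. Purify the hits unlabeled first, then label the three largest deletions that catalyze peptide exchange.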